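A splicing reporter is meant to reveal whether a short sequence changes where RNA is cut and rejoined. Each candidate is scored against a supposedly neutral insert. If that insert contains an overlooked suppressing motif, real suppressors score zero and inert sequences look like enhancers. In general, every normalised value inherits the activity of its reference.

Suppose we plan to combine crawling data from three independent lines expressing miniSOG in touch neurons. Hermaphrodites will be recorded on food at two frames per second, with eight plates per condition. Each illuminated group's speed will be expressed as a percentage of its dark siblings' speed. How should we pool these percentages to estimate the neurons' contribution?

Before pooling, examine the denominator. Each dark group corresponds to the neutral insert, since it contains an added element merely presumed silent. A line that is already slow could score 100% after ablation, dragging the pooled contribution toward zero.

This is a real possibility, because touch-neuron miniSOG can disturb locomotion in darkness. The mechanism is unknown and findings differ among laboratories, so check every line. Record background-matched noncarriers, lit and dark, together with a mec-4 mutant, keeping all hermaphrodites undisturbed on food. Work with absolute speeds, and first estimate dark carriers minus dark noncarriers, with confidence intervals that account for plate and day. Then calculate illuminated minus dark carriers, less the effect of light on noncarriers. Pool the lines with normal baselines, and report the others separately as inconclusive.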